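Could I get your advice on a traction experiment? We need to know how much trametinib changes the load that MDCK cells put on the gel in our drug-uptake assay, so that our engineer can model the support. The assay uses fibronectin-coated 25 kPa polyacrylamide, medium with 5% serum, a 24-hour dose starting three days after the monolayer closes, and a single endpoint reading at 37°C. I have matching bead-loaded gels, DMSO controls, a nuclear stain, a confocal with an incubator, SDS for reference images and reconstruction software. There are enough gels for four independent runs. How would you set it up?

Your main risk is that the beads will barely move. Traction reconstruction works best with isolated cells or colony edges pulling on soft gels. A mature MDCK sheet balances much of its tension through junctions, and your gel is stiff. As a rough estimate, 100 Pa varying over a 50 μm wavelength moves a 25 kPa surface about 50 nm, which may be close to your tracking error. The software will turn that error into plausible stresses, so drug and DMSO could look alike simply because both are mostly noise. I can't tell beforehand which side of that limit you will fall on.

Softer gels, small islands or younger monolayers would improve the signal, but each changes how the cells pull, and your engineer needs the load in the actual assay. For the same reason, missing the tension carried between cells is no defect, since traction is what reaches the support. Trametinib may also alter cell density, but that belongs to its effect on load per area, and the nuclear counts will document it.

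I would keep the assay conditions exactly and image several interior fields per gel at 24 hours and 37°C, taking short bead stacks at high numerical aperture before and after SDS. Correct for drift, use identical reconstruction settings throughout, and compare root-mean-square traction with the four runs as replicates. In each run, also put a cell-free gel or a masked bare region through the same imaging and SDS sequence to measure the apparent traction from noise and swelling. If both conditions clear that floor, report the difference in pascals with its confidence interval. Where either does not, give your engineer an upper bound on that load at your spatial resolution instead of a percentage change.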